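When does a small yield mean that little was there? Not in the purification I've been reading about. The signalling protein BAFF, mixed with excess soluble receptor, precipitates on ice for reasons unknown. Spin it cold and keep the liquid, and almost no complex remains, although plenty has formed.

Nor in bacterial profiling with the gene gyrB. The primers also copy a related gene, parE, which supplies most reads for certain species. Filtering those out demotes these species while sparing others. There's no shared mechanism, only a routine step that excludes much of the target.

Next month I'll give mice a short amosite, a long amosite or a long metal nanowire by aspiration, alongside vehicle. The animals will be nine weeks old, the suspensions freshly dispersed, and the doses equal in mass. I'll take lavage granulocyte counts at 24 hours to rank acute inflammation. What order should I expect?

Again I'm judging a whole from the portion that a procedure hands me. Where that portion varies with treatment, yield and abundance can part company. Lavage fluid is my supernatant, and the long amosite may be my demoted species. I expect it to damage tissue badly, yet its count could fall below the nanowire's. Congested regions possibly return few cells, though that is untested, and I can't predict how large the shortfall will be.

Since lavage alone could reverse the ranking, I'll assign histology mice to every group before dosing, and report fibre numbers. At 24 hours I'll instil their unlavaged lungs with 10% formalin, then score coded sections of all lobes for infiltrates, early granulomas and thickening. Normal fluid recovery won't excuse skipping this. Reads from two genes can be summed, but my readouts must stand side by side, and severe lesions with a modest count will mean an unresolved rank.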